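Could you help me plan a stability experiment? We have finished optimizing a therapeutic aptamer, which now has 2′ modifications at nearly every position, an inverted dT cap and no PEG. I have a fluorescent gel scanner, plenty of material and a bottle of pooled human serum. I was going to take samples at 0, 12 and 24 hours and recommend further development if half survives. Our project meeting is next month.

Your verdict could depend on the bottle, since human sera can give half-lives over tenfold apart. I would spend the month as follows.

In week one, acquire at least three independent sera, none heat-inactivated, and keep each separate. Add your intended animal's serum. Order capped, PEG-free pegaptanib oligonucleotide as a clinically validated yardstick.

In week two, use it to rank the sera, and set aside stock of the fastest.

In week three, expose both aptamers to every serum in parallel at 37 °C, with matching concentrations and serum content. Include a prequenched zero and samples at 5, 15, 30, 60 and 120 minutes, then 4, 8 and 24 hours. Starting at 12 hours could miss the entire decay.

In week four, fit full-length gel fractions to exp(−kt), obtain half-lives as 0.693/k, and present candidate-to-yardstick ratios for individual sera. Recommend development if yours holds its own in the fastest serum, survives adequately elsewhere and retains binding. Recommend redesign if it repeatedly trails. This is only a rule of thumb, so repeat anything close. Circulation time will need animal measurements.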